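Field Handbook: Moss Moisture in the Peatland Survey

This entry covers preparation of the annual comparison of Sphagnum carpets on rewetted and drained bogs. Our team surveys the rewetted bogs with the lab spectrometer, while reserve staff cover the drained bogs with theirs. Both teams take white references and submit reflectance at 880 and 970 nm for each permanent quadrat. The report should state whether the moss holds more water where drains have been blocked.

Hold a joint field day before merging the files. Spectrometers with different optics, even within one model, can give offset water indices after white referencing. Here, that offset would be counted as an effect of rewetting.

1. Log each unit's mirrors, grating and processing settings, because the model name does not identify what is inside.

2. Read the same quadrats with both units at the same instant, from saturated to dry moss. Share one panel and match height, field of view and smoothing. This is the step that matters most, since it leaves the instrument as the only systematic difference. Repeated scans with one unit cannot expose its bias.

3. Calculate W = (R970 − R880)/(R970 + R880), for which lower values mean wetter moss. Graph W(lab) − W(reserve) against the mean of the two to see whether the disagreement depends on moisture. Never borrow a correction, because evidence on these offsets is sparse.

4. If the graph is level, add the mean difference to all reserve values. If it tilts, convert them by Deming regression, which allows for error in both units. Negligible bias needs no adjustment.

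5. Test the conversion on quadrats left out of the fit, ideally on another date. Differences should center on zero. The fitting quadrats cannot show this fairly, because the correction was tuned to them.

6. Report a difference between bogs only when it exceeds sampling and calibration uncertainty combined. Small errors count, as 2% in R970/R880 moves W by around 0.01.

7. Arrange a new overlap before any optics are replaced, because the old configuration will be unavailable afterward. Assess other indices separately, since bias can depend on wavelength.

8. If no joint readings exist, state that bog and instrument effects cannot be separated. Restrict index comparisons to one unit and session, and compare bogs by weighing moss samples fresh and dried.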